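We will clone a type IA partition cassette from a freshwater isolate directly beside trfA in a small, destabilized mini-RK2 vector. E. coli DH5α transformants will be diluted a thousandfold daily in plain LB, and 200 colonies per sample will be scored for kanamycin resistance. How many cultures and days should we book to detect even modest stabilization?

Comments: The schedule depends on the construct, which puts a source of spreading protein against a maintenance gene. Proteins that extend along DNA can repress what lies in their path, and that bias recurs in every replicate.

If ParB dampens trfA, poorer replication could hide better segregation. Extra cultures would only make you more confident of a false negative. Book time to install LacI roadblocks first. They probably contain ParB, although this is inferred from limited retention data.

1. Bracket the operon and parS with two symmetric, high-affinity lac operators, leaving vector genes outside.
2. Add lacIq to the backbone, since the operators need extra repressor, and avoid lac inducers.
3. Prepare empty and cassette-bearing vectors, each with and without lacIq.
4. Book three cultures of each for four days, sampling at 0, 20 and 40 generations.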